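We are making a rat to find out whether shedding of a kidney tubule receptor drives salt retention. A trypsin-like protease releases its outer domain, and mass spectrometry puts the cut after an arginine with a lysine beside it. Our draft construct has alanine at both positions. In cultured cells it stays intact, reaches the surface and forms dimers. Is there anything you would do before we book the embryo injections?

Restore the lysine and put glutamine at the mapped arginine only. That may stop most shedding, whereas altering both risks an effectively receptor-deficient rat for little extra protection. Your surface and dimer results cannot rule this out.

Compare otherwise normal homozygotes with wild-type, receptor-knockout and protease-knockout rats for survival, kidney histology and sodium excretion. A match to the receptor knockout makes the allele unsuitable, while a match to the protease knockout suggests that normal shedding matters. This advice has thin support across proteins, so blot kidneys with the protease unrestrained, and revisit the lysine if substantial cutting remains.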